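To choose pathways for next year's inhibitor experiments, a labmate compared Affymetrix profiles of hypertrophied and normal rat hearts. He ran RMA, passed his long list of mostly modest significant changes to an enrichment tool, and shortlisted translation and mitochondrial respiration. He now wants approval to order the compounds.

Hold the order. Both pathways contain abundant transcripts, so intensity-dependent skew surviving RMA could create their enrichment and most of the list. Look for bending in log2 group difference plotted against average intensity.

If present, exclude controls and select 5,000 genes by discarding those with the highest across-array rank variance in four equal batches, re-ranking within arrays each time. Take each gene's interquartile mean as r. Through the selected genes alone, fit each array's x − r against (x + r)/2 with lowess (span 0.25). Subtract that curve from all values x, then repeat testing and enrichment.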